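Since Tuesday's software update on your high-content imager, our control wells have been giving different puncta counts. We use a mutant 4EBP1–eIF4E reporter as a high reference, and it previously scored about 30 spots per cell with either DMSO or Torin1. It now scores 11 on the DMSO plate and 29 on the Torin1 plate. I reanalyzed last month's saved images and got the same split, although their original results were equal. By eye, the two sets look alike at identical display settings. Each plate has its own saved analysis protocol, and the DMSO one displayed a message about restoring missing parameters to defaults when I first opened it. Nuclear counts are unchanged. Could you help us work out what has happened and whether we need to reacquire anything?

The update has almost certainly reset a spot detection setting in the DMSO plate's protocol, and you are unlikely to need to reacquire anything. Last month's images now give different answers, which places the fault in the analysis, and the affected protocol is the one that reported restoring defaults.

To confirm it, save copies of both protocols and the original results, then run both plates through each protocol. If the low count follows the protocol, with both plates scoring about 11 under the DMSO version and about 30 under the Torin1 version, you have your answer.

Next, compare the settings side by side, using a pre-update backup or the settings stored with last month's results if available. Open only a copy, since the new software may convert it. The likeliest culprit is the spot intensity or contrast threshold, followed by spot size limits and background subtraction. Also check the cytoplasmic region, since a narrower ring around the nucleus would lose spots without changing nuclear counts. The detection overlay will help: missed dim spots suggest the threshold, missed small or large ones suggest size limits, and missed peripheral ones suggest the mask.

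Restore the values and check that you recover last month's counts, including wells with few puncta, because a high reference alone will not reveal an overly permissive threshold. If the visible settings match but the counts still differ, start from a copy of the Torin1 protocol. Failing that, send us both protocols, a few images and the warning text so we can take it up with the vendor.

Then reanalyze everything processed since Tuesday using one locked, versioned protocol for all plates, as separate protocols can turn a settings difference into an apparent drug effect. Reacquisition would only be worth considering if new images still disagree with old ones under that protocol and their metadata show changed acquisition settings. Keep a few of last month's wells as a test set for future updates.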